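# Following *Candida glabrata* in the mouse gut without antibiotics

A single gavage of *Candida glabrata* can colonize untreated, chow-fed mice for three weeks, at roughly 10³ colony-forming units (CFU) per gram in the cecum. Routine antibiotics can therefore disturb the microbiota needlessly, and expecting high counts can make a working model look like a failure. When resident bacteria matter, start with plain water.

Results differ between labs, so check locally. Untreated mice can also clear similar doses within a week, or mostly clear a twentyfold lower dose within two weeks. This is not a like-for-like comparison, since facilities and methods differ. The cause is unknown, although dose, detection limits, local microbiota or diet could contribute.

1. House acclimated, eight-week-old mice in filter-top cages with standard chow and plain water.
2. Gavage 10⁸ viable cells on day 0. Give separately housed controls buffered saline.
3. Collect each mouse's stool, for example on days 1, 3, 7, 10, 14, 17 and 21. Early counts may reflect passing inoculum.
4. Plate weighed samples on chromogenic Candida agar, including undiluted homogenate. Plate the cecum on day 21.
5. Calculate CFU/g as colonies × dilution factor × homogenate volume ÷ (plated volume × sample mass in grams). With 50 mg in 1 mL and 0.1 mL plated, the one-colony detection limit is 200 CFU/g, and 10³ CFU/g yields only five colonies. Use less buffer or more plates for sparse counts.
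6. Report the fraction of mice still positive alongside log CFU/g, because a mutant's defect can appear as clearance.

Any lab new to this model should first run a wild-type pilot in a few cages, which may well show real clearance. Proceed if most mice plateau and remain positive on day 21 while controls stay negative, and treat clearance despite viable inoculum and sensitive plating as real.

When higher burdens matter more than an intact microbiota, use ampicillin at 1 mg/mL in drinking water. It raises carriage, possibly by removing bacterial competitors, although other drug effects could contribute. It is also the first thing to try after real clearance.

Three-week carriage has held twice at one facility, in group-housed female C57BL/6J mice given yeast of the ATCC 2001 background, and matching those strains does not guarantee it. Check before relying on it for longer periods or with males, other mouse strains, suppliers, diets or yeast isolates.

By default, pilot on plain water, plate sensitively through day 21, and be prepared for clearance.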